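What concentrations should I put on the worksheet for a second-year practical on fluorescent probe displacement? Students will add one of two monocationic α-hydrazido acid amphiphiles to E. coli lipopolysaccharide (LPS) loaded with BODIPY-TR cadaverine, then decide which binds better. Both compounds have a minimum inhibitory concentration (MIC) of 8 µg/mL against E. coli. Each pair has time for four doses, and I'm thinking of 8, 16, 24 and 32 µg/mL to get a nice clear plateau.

Those doses are likely to give your students a downhill curve. With these compounds, fluorescence increases up to about the MIC and then decreases. At two to three times the MIC, one analogue may lose much of its signal while another loses only about a quarter, so the class could pick the wrong winner. This can happen even below the critical micelle concentration. Lower doses are quite readable, and you can expect roughly 40% of the colistin response at a quarter of the MIC.

Run this once yourself before printing the worksheet.

1. Make up LPS at 20 µg/mL and probe at 4 µg/mL in phosphate-buffered saline containing 1 mM EDTA. Mix these into 50 mM Tris, pH 7.4, and prepare an LPS-free version too.
2. Stir for 2 hours at 37 °C. On the teaching day, do this before the students arrive.
3. Add each compound at 1, 2, 4, 8, 16 and 32 µg/mL to both versions. Also set up LPS plus probe with nothing added (F0) and with 60 µg/mL colistin (Fref).
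4. Stir for another 30 minutes and read each sample (F), exciting at 580 nm and collecting at 620 nm.
5. Plot 100 × (F − F0)/(Fref − F0) against dose, with the raw LPS-free readings on a second graph.

If the LPS curve rises or levels off and the second graph is flat, any of those doses will do. If only the LPS curve drops, pick four doses below its peak. If both drop, go lower or use a different binding assay.

If you have no time for a rehearsal, start with 1, 2, 4 and 8 µg/mL and have every pair inspect its curve. Tell students that a peak is not saturation, and that falling points belong on the graph but outside the fit. Have them convert to micromolar and name the better binder at a matched concentration where both curves are rising.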